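Does treating a population mean treating every member? When mast cells are electroporated with a gene that alters secretion, many take up no plasmid. They secrete as usual, diluting the gene's effect in a whole-well measurement. A day of antibiotic selection removes most of them and can reveal the effect.

In zebrafish embryos, heat and a drug can activate an enzyme that unlocks the editing of DNA barcodes. Although the whole embryo is warmed, one shock leaves most barcodes unedited, probably because it switches few cells. Many mild pulses do much better.

In both, cells that the tool misses make the biology look weaker than it is.

**Exercise**

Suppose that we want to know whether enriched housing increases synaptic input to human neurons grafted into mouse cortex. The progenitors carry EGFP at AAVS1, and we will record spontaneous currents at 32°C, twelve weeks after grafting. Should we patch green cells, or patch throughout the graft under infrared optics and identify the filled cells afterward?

**Solution**

The first option assumes complete coverage. EGFP corresponds to the plasmid or the heat shock, and dark human neurons to the missed cells. These neurons would be omitted altogether, so enriching for green cells cannot help. If housing advances maturation and mature cells fade, its benefit could be overlooked.

Take the second option. A reporter can be silenced as progenitors become neurons, even at AAVS1, so green cells may understate maturity and connectivity, although the evidence is thin and the size unknown. Fill each cell with a red dye, note its native green brightness, and confirm human nuclear antigen and NeuN. Compare housing groups using all confirmed human neurons, whether bright, dim or negative.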